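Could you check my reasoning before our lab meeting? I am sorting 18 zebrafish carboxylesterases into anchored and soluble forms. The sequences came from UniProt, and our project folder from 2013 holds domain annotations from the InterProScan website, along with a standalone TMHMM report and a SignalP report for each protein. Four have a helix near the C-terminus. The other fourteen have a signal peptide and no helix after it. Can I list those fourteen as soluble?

Yes, list them as "predicted soluble", provided the sequences are complete.

A missing helix would be doubtful if your only evidence were InterProScan web output from that period. The service could omit transmembrane predictions for exact UniProt matches, reportedly for licensing reasons. Your helix calls come from standalone TMHMM, however, and each protein has its own report. The predictor ran, so you can read its negatives normally, with no need to resubmit anything.

Finish the classification in the ordinary way. First, align the fourteen with full-length homologs and check their transcripts for start and stop codons, because a truncated gene model can lose an anchor. Set aside any fragments as undetermined. Next, confirm that the helices in the other four lie beyond the esterase domain, which supports anchoring. If TMHMM marks an N-terminal helix that coincides with a SignalP signal peptide, treat it as a probable cleaved signal.

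On your slide, credit InterProScan for the domains and the two standalone programs for the helices and signal peptides.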